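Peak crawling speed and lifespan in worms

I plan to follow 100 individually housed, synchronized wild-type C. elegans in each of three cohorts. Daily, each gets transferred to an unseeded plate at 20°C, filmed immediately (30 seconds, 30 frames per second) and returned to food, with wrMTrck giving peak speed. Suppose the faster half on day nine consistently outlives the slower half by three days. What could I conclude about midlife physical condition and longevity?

You could conclude that midlife physical condition, measured as peak crawling speed, predicts longevity in wild-type worms under these conditions. Animals that can move faster on day nine live about three days longer, a substantial difference in a lifespan of roughly two to three weeks.

The worms share an age, genotype and environment, individual housing links each speed to its own lifespan, and three cohorts make a chance association unlikely. You might wonder whether filming straight after transfer captures an escape response. It probably does, but that helps when the aim is to measure capacity. An undisturbed worm may dawdle although it can move well, whereas a stimulated worm cannot exceed what its nerves and muscles allow. Every animal gets the same handling, and variation in the touch would mainly blur the association.

Report the measure as peak speed after transfer, with survival curves from day nine for each cohort. It marks how well an individual is ageing, without showing that moving faster itself extends life.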